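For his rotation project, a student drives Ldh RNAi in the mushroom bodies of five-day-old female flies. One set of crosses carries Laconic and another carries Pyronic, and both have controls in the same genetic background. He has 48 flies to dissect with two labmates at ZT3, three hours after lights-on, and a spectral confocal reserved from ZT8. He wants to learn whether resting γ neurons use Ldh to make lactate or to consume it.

Laconic and Pyronic still report relative resting differences after brief cold fixation, so these brains need not be alive at the microscope.

**1. What should happen between ZT3 and ZT8?**

He should dissect in PBS, move each brain promptly into ice-cold 4% paraformaldehyde for 30 minutes, rinse, and mount in a common medium. Keeping flies until ZT8 for live imaging would lose his chosen time point.

**2. Which result would indicate lactate production?**

After excitation at 458 nm and background unmixing, he calculates YFP/CFP separately for γ and α lobes in each brain. Both sensors lose FRET upon binding. Knockdown should raise the γ Laconic ratio and lower the γ Pyronic ratio, meaning less lactate and more pyruvate. This suggests that Ldh maintains a resting lactate pool, although it does not measure flux.

**3. How can he check for a fixation artifact?**

The evidence is narrow, so controls matter. Opposite shifts from sensors sharing fluorophores argue against a common artifact. The α lobes, where Ldh is scarce, should not change, and 40 mM lactate applied before fixation should lower the Laconic ratio.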